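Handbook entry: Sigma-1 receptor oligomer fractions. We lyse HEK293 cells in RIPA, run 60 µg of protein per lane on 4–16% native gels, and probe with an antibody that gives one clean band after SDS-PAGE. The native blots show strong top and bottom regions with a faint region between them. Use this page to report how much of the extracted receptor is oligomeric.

Exclude the top region as probable background, because counting it inflates the oligomer fraction.

1. Run knockout lysate beside wild type, accepting only regions that disappear. Specificity on SDS-PAGE need not carry over to native gels.
2. Compare 25 and 60 µg loads. Lighter loading reduces top background, although fading alone cannot identify it.
3. Treat intact cells with 2 µM BD-1047 for three hours. This antagonist should shift signal from bottom to middle, confirming both assignments.
4. If the controls agree, report middle/(middle + bottom) within each lane, since these regions contain oligomers and protomers, respectively.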